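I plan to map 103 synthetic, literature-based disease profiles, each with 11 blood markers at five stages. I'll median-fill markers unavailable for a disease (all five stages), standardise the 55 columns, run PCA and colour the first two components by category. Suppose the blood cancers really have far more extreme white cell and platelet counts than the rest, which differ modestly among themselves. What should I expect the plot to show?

My first question is whether standardising removes the blood cancers' advantage. It gives every column unit variance, so huge raw counts earn no extra weight, but it preserves who is extreme within a column. If roughly ten of the 103 profiles account for most of the white cell and platelet variance, they will sit around three standard deviations out, with everyone else squeezed near zero. Those markers occupy ten columns that should move substantially together, giving up to about 18% of the total variance, against at most 9% for a single independent marker. That should earn them a leading component. The other nine markers have their modest differences scaled up, though, so a correlated group of them could take the other axis, or even the first.

Next I wonder about comparing filled values with specified ones. Median filling makes diseases with the same gaps identical on those markers, and that will not cancel if the gaps follow category. In a sparsely reported marker, it also inflates the standardised scores of the few diseases with real entries. To overturn the main pattern, however, it would have to erase the cancers' counts or create a stronger block of several sparse, correlated markers. These counts are the values least likely to be missing for blood cancers, and filling them elsewhere puts those diseases among the ordinary majority. I would expect imputation mainly to tighten the crowd and affect its internal arrangement.

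So I expect the blood cancers to lie well away from the rest, most likely along PC1, with the other categories overlapping in a cloud near the origin, possibly stretched along PC2. The cancers may fan out, since some raise platelets and others lower them. I would look for white cell and platelet columns in the loadings, and would not read overlap among the remaining diseases as evidence of biological similarity.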